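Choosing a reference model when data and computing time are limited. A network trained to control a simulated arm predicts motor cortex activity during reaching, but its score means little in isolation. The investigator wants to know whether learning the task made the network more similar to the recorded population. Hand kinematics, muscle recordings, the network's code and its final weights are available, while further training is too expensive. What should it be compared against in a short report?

Compare it against the same architecture with freshly initialized weights, which most directly tests what learning added and needs no training. Use the original initialization code with about ten seeds, including the original seed if it is known. If the scheme is unknown, use the architecture's defaults and say so.

Give every network the same inputs. An untrained controller will not produce sensible reaches, so if it receives sensory feedback, replay the inputs from the trained network's reaches. That feedback already carries the structure of skilled movement, making this a conservative test. Fit the same ridge readout, tune its penalty separately for each network, and hold out whole reach conditions. Report the trained minus untrained difference with an interval bootstrapped over sessions, or neurons if there is only one session.

Add one regression from hand position, velocity and muscle activity, with cortex leading by roughly 50 to 150 ms. This shows whether the network predicts better than the movement itself, although it cannot isolate learning. One figure with these three scores and a split-half noise ceiling is enough.

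Shuffling the final weights within each connection matrix answers a different question, whether the weight distribution alone is sufficient. If training enlarged the weights, shuffling may saturate units and lose input information that a fresh network keeps, exaggerating the benefit of learning. It can also make recurrent dynamics die out or become unstable, so inspect any control's activity before scoring it. Be suspicious of one that scores far below the same readout fitted directly to the network's inputs.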